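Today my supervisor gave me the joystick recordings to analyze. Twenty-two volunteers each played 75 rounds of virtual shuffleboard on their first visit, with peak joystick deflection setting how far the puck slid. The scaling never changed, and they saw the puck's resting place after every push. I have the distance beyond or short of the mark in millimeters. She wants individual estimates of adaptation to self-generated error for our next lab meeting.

My first thought is to feed all 75 rounds into one regression. But nobody arrived knowing how far a given push sends the puck. Someone who assumed too little sensitivity will overshoot heavily for several rounds, and those neighboring errors will look alike. The regression will read that as sluggish correction, and the estimate could fall by something approaching half. I would be ranking people partly by their opening guess. Switching to a state-space model with one fixed rate would leave those same rounds in charge.

The important job is therefore to locate each volunteer's settled play. I will begin with rounds 66 to 75 and fit only an intercept, using bisquare weights. With n rounds included, the 95% interval around this robust mean spans 2·t(0.975, n−1)·SE. Next I will bring in round 65 and recompute, then round 64, all the way back to round 1. Whichever span is smallest identifies the rounds I keep, because extra settled rounds tend to improve precision and learning rounds spoil it.

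Using just those rounds, I will run a robust fit of e[t+1] − e[t] = b0 + b1·e[t]. My table will show −b1, its confidence interval and the first and last round used.

Before the meeting I need a plot for everyone, with the chosen rounds shaded. There is always a minimum, even for a volunteer who was still learning at round 75, so I want to see errors hovering around zero without drift. I will distrust very brief selections. The rule is backed chiefly by simulation, which is another reason to move each start a few rounds later and see whether the answer holds.

Finally, −b1 is close to one minus the lag-one autocorrelation and approaches one for independent noise. I will present it as an index, beside values from shuffling the retained errors.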